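Whatever needs only a little activity can survive losing a lot.

Sea urchin embryos activate skeletal genes using β-catenin made just after fertilization. Stopping its production slightly late leaves those genes on, falsely suggesting that they never needed the protein in the first place.

Yeast have far more Pex7, a carrier that takes proteins into peroxisomes, than delivery requires. A mutation that impairs transport can therefore pass as harmless until the amount of carrier is deliberately lowered.

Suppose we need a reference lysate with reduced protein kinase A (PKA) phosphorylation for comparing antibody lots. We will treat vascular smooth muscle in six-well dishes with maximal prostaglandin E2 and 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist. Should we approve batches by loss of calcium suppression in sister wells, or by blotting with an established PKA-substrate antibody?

The first test uses a maximally driven outcome, which leftover activity can sustain.

| System | Impaired | Still looks normal |
|---|---|---|
| Urchin | β-catenin production | Skeletal transcripts |
| Yeast | Carrier transport | Cargo location |
| Muscle | PKA activation | Calcium suppression |

Suppression probably needs only a small saturated PKA pool, so good batches would be rejected.

Choose the blot, which lacks the functional response's reserve against this antagonist. Compare increases over basal with and without antagonist, and include 8-Br-cAMP matched to prostaglandin for band intensity. Approve batches in which analog-evoked phosphorylation is abolished and prostaglandin-evoked phosphorylation is partly reduced, even if calcium suppression is unchanged.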